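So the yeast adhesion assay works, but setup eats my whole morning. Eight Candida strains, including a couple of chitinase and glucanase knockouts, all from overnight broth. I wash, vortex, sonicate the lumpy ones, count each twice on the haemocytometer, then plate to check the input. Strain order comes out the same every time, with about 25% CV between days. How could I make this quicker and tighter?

I'd replace the routine haemocytometer counts with an OD600 calibration for each strain, and express adhesion relative to that day's measured input. Your assay is already in decent shape, since 25% between days is ordinary for adhesion and the ranking holds.

Calibrate over your next three runs by reading the OD of the washed, dispersed suspensions you're counting anyway, diluted to between 0.1 and 0.5. Each strain needs its own factor because size and clumping change the reading. After that, read all eight together and let a spreadsheet give the dilutions. Keep counting any knockout whose factor wanders by more than about 15%, or photograph the chamber and count later.

Give every strain the same dispersal treatment, because sonicating only the lumpy ones adds a daily judgement call and may itself alter adhesion. Put the whole rack in a sonicating bath at a fixed position and water level, using the shortest time that breaks up loose clumps, perhaps 30 to 60 seconds. Check viability once, and mix again just before dispensing, as yeast settle within minutes.

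If a lumpy strain is a C. albicans cht3 null, its chains may resist sonication, but growth on nutrient-poor agar can prevent them. Try all eight on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours and harvest straight into PBS. Other knockouts may still clump and adhesion itself may change, so check separation and ranking alongside broth cultures before switching, then recalibrate the OD.

For the input check, dilute with a multichannel and run triplicate 10 µl drops down a tilted plate, counting while the colonies are small. Do this during the adhesion incubation, and label everything the night before. Chitinase mutant chains give one colony each, so if your readout is CFU, disperse input and recovered cells alike.

To tighten things further, start overnights from plates under a week old and fix the inoculum, volume and harvest time. Washing off unbound cells is often the noisiest step, so keep the volume, number and pipetting angle constant. Put the parent on every plate and treat day as a block in the analysis.

Before changing anything, divide your existing results by the same day's parent. If the CV drops sharply, the noise is mostly a shared day effect that this analysis will handle. If only the lumpy strains stay noisy, concentrate on dispersal.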